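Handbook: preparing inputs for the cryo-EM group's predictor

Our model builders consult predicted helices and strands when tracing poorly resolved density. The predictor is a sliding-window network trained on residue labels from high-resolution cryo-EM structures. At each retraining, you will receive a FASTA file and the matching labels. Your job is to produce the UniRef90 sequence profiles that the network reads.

1. Stop PSI-BLAST after two rounds. Later profiles admit remote relatives that may differ locally, and relying on round 3 can sacrifice a point or two of accuracy.
2. Save both rounds' profiles and concatenate them into 40 columns. Keeping only the last discards the description closest to the query.
3. Leave the log-odds raw. A sigmoid makes high scores look alike and may hurt a little.
4. Validate against single rounds, including round 3, and against sigmoid scaling. Other groups report mixed results, and our architecture may respond differently.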